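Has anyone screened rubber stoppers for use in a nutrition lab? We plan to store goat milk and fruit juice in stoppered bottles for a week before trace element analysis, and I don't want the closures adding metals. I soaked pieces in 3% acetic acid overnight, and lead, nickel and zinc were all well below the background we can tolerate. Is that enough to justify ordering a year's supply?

Not yet. The biggest gap is that you have no result in 50% ethanol, the usual stand-in for milk. Acid sounds like the toughest challenge for metals, but some elastomers give up far more nickel or lead to ethanol, occasionally upwards of a hundred times as much lead. Others lose more lead to acid, which usually takes out more zinc too. You need both liquids.

1. Cut replicate pieces of each candidate stopper and calculate their areas, edges included. Weigh them.
2. Place each in its own polypropylene tube. Give half of them 3% acetic acid and half 50% ethanol, at 2 mL per cm².
3. Prepare rubber-free tubes of both liquids and treat them identically throughout. Work out a quantification limit for each liquid, so that dirty reagent isn't mistaken for leaching.
4. Leave everything at 40 °C for ten days. An overnight soak cannot represent a week, as lead can show up late.
5. Blot and reweigh the pieces on days one and ten. A big gain that then recedes suggests degradation, though a stopper that hardly swells can still shed metals.
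6. Spike the recovered liquids with ruthenium, then dilute tenfold with 3.5% nitric acid. Sonicate for 90 minutes at 70 °C to drive off ethanol, top back up, and run the ICP-MS. Use the ruthenium to correct dilution errors.
7. For each element, keep whichever liquid's result is higher. Multiply it by your bottle's exposed stopper area per mL of sample, divide by 0.5 cm² per mL, and compare that with your tolerable background. Rerun close calls.

The evidence covers few formulations, so you can't choose safely by polymer name. Nor is it settled how well ethanol mimics milk for rubber. Before rejecting a stopper you otherwise want, store the same milk with and without it and measure the difference.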